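Thread fishing line through a Hydra that has lost its head and foot, leave it twelve hours, and Wnt genes switch on. In the Basel strain, extra heads can follow. In the AEP strain, those genes switch on too, but no extra heads appear, possibly because its body inhibits them more strongly.

Now take Bacillus spores carrying a plasmid for a fluorescent surface protein. Nearly all keep the plasmid's resistance marker, yet many can be dark. Nobody knows which step fails, but to glow, the protein must be made, mature, assemble and stay attached. Resistance tests none of that.

In both cases we inspect the start of a chain and give credit for the whole of it. Try that thought on a culture problem.

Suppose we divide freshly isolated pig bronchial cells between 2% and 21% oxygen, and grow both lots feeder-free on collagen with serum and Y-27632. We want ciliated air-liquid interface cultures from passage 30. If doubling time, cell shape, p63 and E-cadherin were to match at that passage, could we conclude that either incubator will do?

We could conclude that either will grow cells. Our four measurements stand where Wnt expression and drug resistance stood, while the head, or the glowing spore, is an epithelium that survives differentiation. We haven't tested that, so we risk counting useless cells as good ones.

Neither Hydra nor spores can tell you which lot fails. That is a fact about these cells, and its cause is unknown. The 21% cells form a monolayer, then almost always round up and detach within about a fortnight at the interface. Their organoids disintegrate too, and low oxygen during differentiation rescues neither.

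So expand at 2% oxygen from the day of isolation. Move to ambient oxygen for differentiation, and leave the 10 µM Y-27632 in. Then judge your incubators by passage 30 inserts, followed for at least three weeks, measuring resistance and staining separately for cilia and mucins.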